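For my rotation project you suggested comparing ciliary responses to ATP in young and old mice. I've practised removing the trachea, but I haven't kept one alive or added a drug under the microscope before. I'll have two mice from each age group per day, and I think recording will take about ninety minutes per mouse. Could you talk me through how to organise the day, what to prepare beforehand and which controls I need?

Stagger the mice, dissecting each just before use, and alternate ages, reversing the order daily. Allow nine hours, and rehearse on spare tissue first.

Beforehand, prepare HEPES-buffered HBSS with calcium and magnesium (pH 7.4), frozen aliquots of neutralised 100 mM ATP, and a 37 °C chamber. Dissect in the HBSS too, since cold plain saline can stop many cells beating. Cut each trachea into three or four pieces, open them, anchor them and keep them submerged without touching the lining.

Equilibrate for 15 minutes, then take two-second clips at 200 frames per second every 30 seconds, for three minutes before ATP and ten after. Use 100 µM final, gently adding prewarmed solution while holding the same field.

Give every piece vehicle first, because flow alone stimulates cilia, and keep one vehicle-only time control per mouse, since baseline frequency can creep upward after dissection. Analyse baseline and change blind, counting mice as replicates.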